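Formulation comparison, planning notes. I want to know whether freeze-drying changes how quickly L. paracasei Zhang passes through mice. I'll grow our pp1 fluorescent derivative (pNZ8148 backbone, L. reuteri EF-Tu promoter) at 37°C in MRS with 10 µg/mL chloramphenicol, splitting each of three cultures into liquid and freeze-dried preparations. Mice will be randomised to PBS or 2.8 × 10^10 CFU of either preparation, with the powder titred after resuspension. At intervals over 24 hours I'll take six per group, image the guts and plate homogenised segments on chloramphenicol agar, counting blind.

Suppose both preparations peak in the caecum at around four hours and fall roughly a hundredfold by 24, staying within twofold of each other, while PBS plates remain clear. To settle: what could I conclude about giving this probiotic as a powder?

Your plates count cells that are both alive and still chloramphenicol resistant, so I first wondered about plasmid loss once selection stops. That could steepen the decline, but segregation needs cell division, and the few generations likely in 24 hours are unlikely to explain a hundredfold fall or neatly cancel a formulation difference. The clear PBS plates also argue against resident flora contributing.

Freeze-drying also kills and injures cells. Titring after resuspension handles the killing, and substantial extra gut mortality among the survivors should have pulled the powder curve down. Dead cells may still fluoresce, so trust the counts if the powder images look brighter.

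You could reasonably conclude that, at equal viable doses, freeze-drying makes no large difference to the passage and recovery of this marked strain in mice. Both preparations peak in the caecum at about four hours and are mostly cleared within a day, although timing shifts smaller than your sampling interval would be missed. That supports reconstituted powder as a way of delivering live bacteria, provided you dose by CFU after resuspension. Shelf life, swallowing the powder dry and health benefit remain separate questions.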